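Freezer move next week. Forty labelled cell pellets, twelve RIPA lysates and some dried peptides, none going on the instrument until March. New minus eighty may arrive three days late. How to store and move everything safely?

Keep everything at minus eighty in borrowed space, and book it now for two weeks in case delivery slips further. This should only be two or three boxes, and all of it will keep until March.

- The cell pellets should stay frozen, with no buffer added, until you lyse them.
- The RIPA lysates should move as they are. Don't thaw them just to aliquot.
- The dried peptides are the most robust and are also fine at minus twenty. Bag them with desiccant, and let them reach room temperature before opening.

On the day, transfer one box at a time into an insulated carrier already loaded with dry ice. Photograph the box layouts beforehand, and put a paper inventory in each, since frosted labels can lift.

If nobody has space, bury the boxes in dry ice in a thick polystyrene chest. Start with 15 to 20 kg, allow for losing about 5 kg a day, and name someone to top it up daily, including the weekend. Never seal it airtight or leave it in a cold room or closed car. Bag the tubes well, because carbon dioxide can seep in and acidify lysates.

Let the new freezer stand as the manufacturer directs, then hold temperature for 24 hours before loading. That makes a three-day delay nearer five, so order dry ice accordingly.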